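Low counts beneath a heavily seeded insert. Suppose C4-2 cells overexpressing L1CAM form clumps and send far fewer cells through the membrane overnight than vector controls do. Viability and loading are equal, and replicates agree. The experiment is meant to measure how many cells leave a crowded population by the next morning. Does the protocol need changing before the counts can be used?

No change is needed. Stickiness complicates these counts when they are used to infer motility: this line falls below controls in a dense, long assay yet exceeds them in a sparse, brief one. A motility claim would call for both.

Your endpoint, however, is departure from a crowd, which the heavily seeded insert measures directly. Whatever keeps cells on top is part of the answer. Divide the mean test count by the mean control count, state the seeding number and duration, and report that fewer L1CAM cells leave under those conditions.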